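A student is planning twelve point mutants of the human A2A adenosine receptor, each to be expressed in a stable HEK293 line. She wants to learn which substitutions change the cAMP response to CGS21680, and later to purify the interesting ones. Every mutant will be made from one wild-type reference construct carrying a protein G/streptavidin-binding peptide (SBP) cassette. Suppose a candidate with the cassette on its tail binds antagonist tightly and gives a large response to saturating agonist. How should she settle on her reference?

A receptor can reach its full response at saturating agonist while having lost much of its sensitivity to lower concentrations. Only a complete curve shows both properties.

**Question 1. Do the two readings qualify the candidate as a reference?**

They do not. Antagonist binding does not report G protein coupling, and the top dose says little about potency. In stable HEK293 lines, A2A with this roughly 20 kDa cassette at the C-terminus binds antagonist tightly and reaches a comparable maximum, yet requires about 20 to 30 times more CGS21680 for a half-maximal response than the N-terminal fusion. The cassette probably hinders Gs coupling, although the lower receptor content of C-terminally tagged lines may contribute. Every mutant made from this candidate would be judged against an already insensitive reference.

**Question 2. What should she build?**

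She should place two protein G domains, a TEV protease site and SBP, in that order, before the full-length receptor. No added signal peptide is required. An N-terminal FLAG/twin Strep tag of about 5 kDa is another good choice. Both give potent cAMP responses and appear to signal like untagged A2A. Both also permit two-step purification, with recovery low enough that she should budget for plenty of cells.

**Question 3. How would she qualify a reference with a different tag, or for another receptor?**

She would first select tagged and untagged lines with similar surface expression, since receptor number influences potency. Next she would measure full agonist curves in parallel, repeat them across clones and fit the half-maximal concentrations. A move towards higher concentrations that exceeds the variation between repeats and clones means the tag impairs signalling, and that construct should be set aside.

For the present panel, she should make the N-terminally tagged wild type and introduce all twelve substitutions into it.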